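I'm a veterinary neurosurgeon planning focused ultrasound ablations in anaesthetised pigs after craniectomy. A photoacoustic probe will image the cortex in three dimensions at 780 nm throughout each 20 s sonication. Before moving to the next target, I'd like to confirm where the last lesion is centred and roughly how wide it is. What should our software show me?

Your probe watches the focus while it is being ablated, so the brightest spot may not be the centre. In excised mouse brain, the central signal climbs and then drops before sonication ends, and the rim sometimes outgains it. Live evidence is scant and from sheep, and results vary by lab, so pigs need their own check.

At a few initial targets, including one heated harmlessly, compare central, rim and unsonicated traces with histology. Unsonicated cortex should remain steady.

Have the software display average traces from nested ellipsoidal shells shaped like your focus. It should use change relative to a 10 s baseline median and omit voxels that drop from the outset. Fit an exponential heating curve over sonication only, and highlight shells that climb above noise but give R² < 0.95, a provisional limit to calibrate on sections. Double the outermost highlighted shell's inner and outer lateral radii for a rough width range. Damage often reaches one shell farther.

Let this guide surgery only if lesioned targets show the early drop and undamaged ones do not.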